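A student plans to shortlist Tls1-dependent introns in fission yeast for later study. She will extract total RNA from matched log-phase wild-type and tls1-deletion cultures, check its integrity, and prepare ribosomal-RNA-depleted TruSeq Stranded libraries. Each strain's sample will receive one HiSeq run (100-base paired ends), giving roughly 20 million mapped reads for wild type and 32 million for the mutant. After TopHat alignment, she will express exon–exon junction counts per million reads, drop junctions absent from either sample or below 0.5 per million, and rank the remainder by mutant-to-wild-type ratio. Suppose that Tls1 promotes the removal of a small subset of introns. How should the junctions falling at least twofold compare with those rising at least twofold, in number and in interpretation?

A junction count measures how much spliced RNA is present, which depends on transcript abundance as well as splicing efficiency. Dividing by total reads corrects for library size only. A gene whose expression halves will therefore look like a splicing target, and one whose expression doubles will look better spliced. Most introns are already removed efficiently, and an intron that is 90% spliced cannot improve twofold. Even if Tls1 had no role in splicing, expression differences between the cultures would populate both tails.

Counting noise adds to both. Her cutoff corresponds to only 10 wild-type reads and 16 mutant reads. For a junction expected to give 20 and 32 reads, a twofold change is about 2.4 standard deviations, or roughly a 1% chance in each direction before filtering. With around 5,000 introns, many in weakly expressed genes, sampling and library variation could plausibly put tens of junctions in each tail. That is negligible for a well-covered junction, but enough overall to rival a small set of real targets. Mapping errors should matter less for annotated junctions.

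The filter also removes some of the best evidence. A junction that falls from 3 per million to 0.3, or disappears entirely, is discarded, which weakens any excess of decreases.

She should expect appreciable numbers in both directions, probably of the same order, with perhaps a modest excess of falling junctions. The falling set will contain real targets mixed with expression changes and noise. The rising set will be mostly expression changes and noise, and serves as a rough guide to background rather than evidence that Tls1 inhibits splicing. For the shortlist, she should compare spliced reads with exon–intron boundary reads for each intron, keep junctions that are well covered in wild type but lost in the mutant, and confirm increased retention by RT-PCR.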